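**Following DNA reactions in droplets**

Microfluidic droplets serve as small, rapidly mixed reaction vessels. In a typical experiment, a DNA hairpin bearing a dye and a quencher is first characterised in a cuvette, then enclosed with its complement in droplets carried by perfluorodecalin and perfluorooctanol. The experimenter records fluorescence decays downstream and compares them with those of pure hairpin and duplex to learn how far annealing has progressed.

Keeping a low-salt cuvette buffer can undermine this comparison. Inside these droplets, low salt can distort the hairpin's decay even though its bulk decay is independent of salt. Adding salt restores the match. Begin therefore with 150 mM NaCl in every aqueous stream, together with 25 mM Tris (pH 7.5) and 0.2 mM MgCl2. This concentration is established for only one system, so compare droplet and cuvette lifetimes and amplitudes for both hairpin and duplex. Where they differ, raise the salt in both until they agree, or else validate a better-passivating surfactant.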